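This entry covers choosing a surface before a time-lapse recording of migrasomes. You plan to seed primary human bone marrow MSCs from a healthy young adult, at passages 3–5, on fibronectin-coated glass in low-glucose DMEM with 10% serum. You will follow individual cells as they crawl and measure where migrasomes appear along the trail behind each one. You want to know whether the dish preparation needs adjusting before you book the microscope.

Check what the images must show. The coating needs changing when the aim is simply to see more migrasomes per cell. In that case fibronectin falls short, because these MSCs carry more at 24 hours on poly-L-lysine, and the remedy is to coat glass with it at 5 µg/cm² and fix at about that time.

Your measurement, however, is position along a migration trail. Every useful migrasome must lie behind a cell that has travelled, and fibronectin is the surface to keep for that. A higher total would not help, since MSCs can also produce migrasomes by withdrawing an edge without going anywhere. That seems to be the main route on poly-L-lysine, although the evidence is only anecdotal.

Stationary cells can do the same on fibronectin, so use the film to confirm that each cell you score has really moved. Fibres beside a cell in a single frame do not prove that it has.

No adjustment to the dishes is needed. Coat with fibronectin at 5 µg/cm² and record the trails as planned.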